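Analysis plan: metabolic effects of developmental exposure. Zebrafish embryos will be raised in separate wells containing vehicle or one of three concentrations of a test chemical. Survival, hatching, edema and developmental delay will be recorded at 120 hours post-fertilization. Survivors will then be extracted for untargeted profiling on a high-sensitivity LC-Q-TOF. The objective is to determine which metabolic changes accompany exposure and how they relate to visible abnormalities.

The customary choice would be to pool dozens of larvae for signal. However, one can yield as many quality-filtered features as ten, and pooling averages metabolically distinct phenotypes. Each replicate will therefore be one individually scored larva, extracted in 500 µL of 80% isopropanol, with 8–12 per condition spanning normal and abnormal animals. Pooled spare controls will serve only for quality control. Because experience varies between laboratories, we will first compare one, two and ten larvae per tube, adopting pools only if singles clearly lose filtered coverage or required metabolites.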